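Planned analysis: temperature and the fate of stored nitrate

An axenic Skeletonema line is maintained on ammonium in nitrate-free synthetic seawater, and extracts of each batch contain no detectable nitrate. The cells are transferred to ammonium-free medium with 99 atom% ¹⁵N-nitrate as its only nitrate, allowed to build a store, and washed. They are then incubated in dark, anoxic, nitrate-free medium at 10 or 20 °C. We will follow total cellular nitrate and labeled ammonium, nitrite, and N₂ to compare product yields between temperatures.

Labeled products understate conversion when tracer enters cells that still contain ordinary nitrate, as can happen after nitrate-grown cultures are starved. Such experiments require measuring the store's initial ¹⁵N fraction and dividing the products by it. Our cells contain no detectable nitrate before loading, and there are no nitrifying bacteria to make any. Their whole store comes from the tracer, so we will use its stated enrichment and calculate the budget in the standard way.

1. We will sample at least three independent cultures at each temperature, immediately after washing and at each later time.

2. We will release cellular nitrate through several freeze-thaw cycles, quantify it on the NOx analyzer, and deduct any contribution from residual medium. Consumption will be the initial amount minus the amount remaining.

3. We will determine how much excess ¹⁵N accumulates in each product over the same interval, expressed as nanomoles of nitrogen atoms per vial. The gas term will equal excess ²⁹N₂ plus two times excess ³⁰N₂.

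4. Each yield will equal that accumulation divided by (0.99 × nitrate consumed). The enrichment factor changes the answer by only about 1%.

5. We will plot products alongside the store to confirm that their formation accompanies its decline. A combined recovery significantly over 100% will prompt a review of calibrations and extraction efficiency.

6. We will add the three yields for each culture. A deficit larger than the measurement error will be treated as nitrogen that went elsewhere, and we will examine the medium for leaked nitrate and the biomass for assimilated ¹⁵N.

7. We will report the difference in mean ammonium yield between 10 and 20 °C with a 95% confidence interval, using the culture as the unit of replication. Nitrite and N₂ yields will be secondary outcomes.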